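Cold dissociation is meant to deliver single cells for RNA sequencing with their gene activity just as it was in the animal. Chilling does slow transcription. But the cells are alive while their tissue is dismantled, and they still make stress transcripts, which are then easily credited to the intact animal.

The general point is that a preparation is also a stimulus. Keep that in mind as we change fields.

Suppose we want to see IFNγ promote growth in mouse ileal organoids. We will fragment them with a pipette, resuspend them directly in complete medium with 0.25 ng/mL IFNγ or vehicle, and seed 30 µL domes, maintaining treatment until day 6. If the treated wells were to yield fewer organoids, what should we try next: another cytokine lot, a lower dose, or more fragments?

Notice that we too are questioning cells that have just been pulled apart, and such cells answer from their disturbed state. Fragmentation is our dissociation. Sensitivity to IFNγ is our stress transcript, something the procedure brings about and we attribute to the tissue. All three suggestions leave that in place, and we might abandon a perfectly tolerable dose.

The remedies differ, however. The sequencer wants a snapshot of the past, and must label newly made RNA to identify the artifact. We are keeping our cells, so we can wait. How long is a matter of observation, since the mechanism is unknown: 0.25 ng/mL cuts establishment when added within five minutes, but not after 90.

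So keep the dose, and seed into cytokine-free medium. Treat after at least 90 minutes, or conveniently the next day, and stop after four days, because five can deplete stem cells. Run immediate IFNγ and vehicle arms alongside. The loss should be confined to immediate dosing. Measure area too, since counts in complete medium may simply match vehicle.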